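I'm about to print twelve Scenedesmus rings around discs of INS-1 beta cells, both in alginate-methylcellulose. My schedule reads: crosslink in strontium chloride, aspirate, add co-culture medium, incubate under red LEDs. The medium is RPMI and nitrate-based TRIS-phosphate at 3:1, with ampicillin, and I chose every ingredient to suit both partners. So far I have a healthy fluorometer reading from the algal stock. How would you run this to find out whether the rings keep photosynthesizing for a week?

Give every construct five minutes fully covered in your nitrate-based TRIS-phosphate medium as soon as the crosslinker comes off, then change to the blend. Compatible ingredients are not enough here. Going directly from strontium to RPMI-based medium can kill Scenedesmus, for reasons still unknown, and rings that look fine on printing day may have no measurable photosynthesis a few days later.

Wait out the whole five minutes, since a quick rinse saves little activity. Beta cells reportedly tolerate the pause. Read photosynthetic yield on days one, four and seven, expecting it to approach that of rings kept in algal medium during the second half of the week.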